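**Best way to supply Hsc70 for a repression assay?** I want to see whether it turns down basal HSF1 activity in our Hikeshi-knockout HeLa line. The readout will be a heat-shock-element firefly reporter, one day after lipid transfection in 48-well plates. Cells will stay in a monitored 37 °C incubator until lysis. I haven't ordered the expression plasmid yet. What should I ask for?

**Best answer:** People usually worry about accidental heat shock, but your incubation takes care of that. Think instead about geography, because your regulator is made in one compartment and its target lives in another. Whenever traffic between them is limiting, even a potent regulator can appear to do nothing. Users of the RNA-targeting enzyme Cas13 meet this when guides made from a U6 promoter linger in the nucleus, leaving cytoplasmic targets poorly silenced.

You need Hsc70 in the nucleus with HSF1, and your line lacks its import carrier. Don't count on flooding the cytoplasm until enough leaks in. In these cells, untargeted Hsc70 pushes the reporter higher, which you could misread as HSF1 activation. Failed delivery alone wouldn't explain an increase. The plausible, unproven reason is that firefly luciferase is itself a client, and lasts longer with extra chaperone around it.

Order GFP–Hsc70 with a classical nuclear localisation signal. It enters through importin-α/β without Hikeshi and suppresses the reporter dose-dependently. Get matching untargeted and export-tagged plasmids too, run a dose series of each, and check their locations under the microscope. For every dose, normalise to parallel wells expressing the same luciferase constitutively, since a different luciferase may depend differently on chaperones. Then confirm any drop by qPCR of HSPA1A and HSPH1.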